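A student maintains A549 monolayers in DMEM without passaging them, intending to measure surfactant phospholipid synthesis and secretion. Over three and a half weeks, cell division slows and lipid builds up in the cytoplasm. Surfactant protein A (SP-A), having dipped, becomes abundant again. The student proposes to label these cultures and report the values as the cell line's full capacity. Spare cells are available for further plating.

Question 1. What would that report get wrong?

Answer. It would present the output of deteriorating cells as their maximum. For a given amount of protein, secretion is highest near day 7. Phosphatidylglycerol synthesis diminishes from early on, leaving only a trace by day 25. Slowed division, stored lipid and renewed SP-A are unsafe cues for harvesting, because by then most respiratory activity is lost and many cells are dying, probably from crowding. The stored material includes sterol esters and need not be surfactant.

Question 2. How should the experiment be done?

Answer. The decisive change is to finish within about a week. The student should seed fresh 90 mm dishes with roughly 200,000 cells each, in low-glucose DMEM containing 10% serum, and refeed at intervals of two to four days. Labelling begins on day 5 with 0.5 µCi/mL carbon-14 acetate in serum-free medium, and medium and cells are collected on day 7. Labelling across days 2–4 may be preferable if phosphatidylglycerol is the chief interest.

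Medium lipids are then extracted and counted, cell lipids are separated by thin-layer chromatography, and cell protein is measured. Secretion equals lipid counts per millilitre multiplied by medium volume, divided by cell protein.

Question 3. What must be checked before the values are trusted?

Answer. An unlabelled sister well should be stained with annexin V and propidium iodide, since disintegrating cells also release lipid. The trend should survive normalisation to cell number. Total incorporation needs inspecting too, because the phosphatidylcholine percentage can climb while labelling falls overall.

Support for the exact peak day is thin, so a different medium or density calls for comparing days 4, 7 and 10. Denser cultures will probably fade sooner. Finally, the values describe 48-hour turnover per unit biomass. They neither exclude later lamellar body formation nor necessarily extend to primary, three-dimensional or air–liquid interface cultures.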